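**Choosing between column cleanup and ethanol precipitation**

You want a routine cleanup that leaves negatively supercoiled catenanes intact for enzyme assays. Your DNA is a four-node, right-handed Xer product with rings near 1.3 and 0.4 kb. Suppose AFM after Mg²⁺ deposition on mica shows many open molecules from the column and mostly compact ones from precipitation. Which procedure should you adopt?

**Interpretation.** Do not reject the column on this evidence. With this construct and deposition, nicked molecules can be the clustered ones, while supercoiled molecules lie open. Choosing compactness could mean choosing damage. Cleanup itself might also influence shape.

**Check.** Make standards from a single supercoiled batch by nicking half and leaving the enzyme out of the other half. Purify both by one procedure and confirm them on a gel. Run the column and precipitation products beside them, which distinguishes the forms without involving a surface.

If you want AFM for routine quality control, also deposit and scan the standards identically. Classify roughly 100 coded molecules apiece from three depositions, counting those too tangled to trace. Accept compactness as a sign of intact DNA only if the supercoiled standard is clearly more compact. Failing that, Ni²⁺ deposition is worth testing, but may not separate them.

**Action.** Adopt the cleanup that leaves the greater share of DNA in the supercoiled band. If they tie, choose on yield and convenience.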